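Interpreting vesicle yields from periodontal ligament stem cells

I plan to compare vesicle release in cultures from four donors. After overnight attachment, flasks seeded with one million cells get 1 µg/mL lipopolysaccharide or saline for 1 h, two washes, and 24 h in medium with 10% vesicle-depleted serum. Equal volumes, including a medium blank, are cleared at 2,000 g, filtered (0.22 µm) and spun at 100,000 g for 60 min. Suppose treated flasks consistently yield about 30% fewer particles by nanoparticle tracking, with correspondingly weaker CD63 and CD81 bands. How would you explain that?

Let's start with what we measure: small particles left in the medium after 24 hours. That depends on how many cells we have, how much each releases, and how much we recover.

Could lipopolysaccharide simply have killed some cells? We would need roughly 30% fewer cells averaged over the collection period, so substantial early death or an even larger deficit by the end. These stem cells generally tolerate 1 µg/mL for days, responding mainly with inflammatory signalling, and we expose them for just an hour. With equal seeding and identical washes, a loss that large is unlikely. Dying cells also shed particles, which would partly offset it. A viable count at harvest lets us express yield per cell, but we shouldn't expect it to erase the difference.

Could background particles mislead us? Depleted serum still contains some, but both arms get the same medium and we have the blank. Shared background would shrink the percentage difference, and any lipopolysaccharide aggregates surviving two washes would add counts to the treated arm. Neither produces a fall, and the weaker CD63 and CD81 bands independently point to fewer vesicles.

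So our best explanation is that the lipopolysaccharide pulse reduces net release of small, CD63- and CD81-bearing vesicles by roughly 30%. Inflammatory signalling could plausibly reduce budding or divert multivesicular bodies towards lysosomes, although these measurements don't identify the route or separate secretion from reuptake. We would report reduced small-vesicle output, keeping the claim to the fraction that passes our 0.22 µm filter.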